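Why might a capable protein fail a clean test? A nanobody that detects paired histones H2A and H2B can give blank blots against either purified histone. Loading both restores the band, probably because they reunite on the membrane.

A shortened enzyme can also disappoint, staying inactive when purified alone and then given its partner. Made in the same cell as that partner, it works, probably because it is protected from clumping. Each failure follows from separating things that belong together.

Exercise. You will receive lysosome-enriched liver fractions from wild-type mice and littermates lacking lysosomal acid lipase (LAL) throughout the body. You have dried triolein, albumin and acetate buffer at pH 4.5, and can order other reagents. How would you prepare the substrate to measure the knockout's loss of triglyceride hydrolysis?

Solution. Building a substrate from pure ingredients discards its natural neighbours, and any help they give. Triolein resembles the single histone, and LAL the nanobody. The required companion, which analogy cannot identify, is negatively charged phospholipid. With the customary phosphatidylcholine alone, LAL works poorly while other acid lipases continue, so knockouts can appear entirely normal.

Unlike the shortened enzyme's partner, this companion can be supplied at assay time. Sonicate 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate in the buffer, then add 5% fatty-acid-free albumin. Use this to reveal the deficiency, and choose phosphatidylcholine alone only to examine the other lipases.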